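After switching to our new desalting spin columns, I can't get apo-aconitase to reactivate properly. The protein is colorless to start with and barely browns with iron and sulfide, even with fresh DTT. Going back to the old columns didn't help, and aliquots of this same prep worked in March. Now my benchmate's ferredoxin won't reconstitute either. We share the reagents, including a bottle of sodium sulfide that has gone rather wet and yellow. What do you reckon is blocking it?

It's very likely the sodium sulfide. Wet, yellow crystals have taken up water and oxidized to polysulfides and other products, so both of you are adding less sulfide than you think.

Get a fresh bottle of the nonahydrate and dissolve colorless crystals in degassed water just before use. Reduce the protein anaerobically with 5 mM DTT at pH 7.5 to 8, add five to eight equivalents each of ferrous iron and then sulfide, and allow an hour or two. Keep sulfide away from acid, which releases toxic gas.

Run old and new sulfide side by side, and browning with only the new one settles it. If both stay pale, try fresh ferrous ammonium sulfate, then check for oxygen in your buffers or glovebox. Store the new bottle cold and tightly sealed.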